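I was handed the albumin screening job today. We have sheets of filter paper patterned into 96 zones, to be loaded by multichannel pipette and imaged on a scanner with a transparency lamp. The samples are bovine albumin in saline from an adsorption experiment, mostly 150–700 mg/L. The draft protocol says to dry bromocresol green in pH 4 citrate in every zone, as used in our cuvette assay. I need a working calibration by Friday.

That pH came from a cuvette, but my reagent will be dried in cellulose, where it could cost me over half the slope. I'll start at pH 5, with 2.5 mM dye and just 10 mM citrate, since heavier buffering can weaken or curve the response. The shift isn't well established across setups, so one sheet will carry triplicate curves at pH 4, 5 and 6, scanned for red intensity after 15 minutes. I'll keep the steepest that stays straight across my range, whatever its blank looks like, then tune buffer strength.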